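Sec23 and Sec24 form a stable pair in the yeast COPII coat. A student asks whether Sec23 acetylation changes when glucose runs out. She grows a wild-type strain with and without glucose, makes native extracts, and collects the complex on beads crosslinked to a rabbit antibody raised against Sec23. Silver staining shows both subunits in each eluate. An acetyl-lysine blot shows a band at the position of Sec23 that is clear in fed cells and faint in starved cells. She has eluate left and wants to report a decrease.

**Question 1. Could her way of capturing Sec23 have prevented its acetylation in the cells?**

No. That concern arises when the protein being examined is expressed with a tag. A terminal fusion can suppress modification even though the protein still assembles, as C-terminal GFP does to acetylation of the septin Shs1. How widely this happens is unknown, but the precaution is to leave the target untagged and recover it through a tagged partner.

Her strain is wild type, and her antibody recognizes Sec23 itself. The protein had its natural ends throughout growth and met the antibody only after lysis. There was no tag to interfere.

**Question 2. Should she repeat the purification using tagged Sec24?**

She has no reason to. The purpose of using a partner as bait is to obtain the target in its native form, and she already has that. Building the strain would cost time and introduce a fusion into a complex that currently has none. Direct immunoprecipitation is the right approach, and she should carry on with the eluates in hand.

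**Question 3. How should she finish the analysis, and what can she report?**

She should follow ordinary blotting practice. First, she checks on the stained gel that Sec23 is resolved from Sec24 and other bands, and confirms its identity by mass spectrometry. A pulldown with nonspecific rabbit IgG will reveal any background at that position. Next, she runs fed and starved samples side by side and measures both acetyl signal and Sec23 amount within the linear range of detection. If possible, she adds a second, independent anti-acetyl-lysine antibody, because each sees a different set of sites.

For every lane, she calculates acetyl signal divided by Sec23 recovered. If this ratio is consistently lower in independently grown starved cultures, she can report that detectable Sec23 acetylation falls on glucose withdrawal.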